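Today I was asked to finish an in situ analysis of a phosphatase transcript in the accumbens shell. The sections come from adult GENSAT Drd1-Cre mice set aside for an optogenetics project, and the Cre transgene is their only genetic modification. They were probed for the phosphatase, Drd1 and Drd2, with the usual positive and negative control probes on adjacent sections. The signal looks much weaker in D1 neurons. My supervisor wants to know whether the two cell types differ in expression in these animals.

The driver's name made me pause. When it is crossed to a floxed gene, the message can disappear from most shell D2 cells as well as D1 cells. Judging that kind of knockout takes Cre-negative tissue to establish normal expression and a germline null to establish background.

These mice have no floxed allele, though. Cre has nothing to excise from the phosphatase gene, whenever it was expressed, and there is no deletion product to confuse the probe. Comparing the two populations within each section is the right analysis.

I will confirm that the control probes worked and set my threshold from the negative one. Next I will outline the shell and assign cells by Drd1 and Drd2 with the phosphatase channel turned off, listing double-labeled cells separately. Then I will count phosphatase dots per cell, average by type within each mouse, and make a paired comparison with the mouse as the unit. If D1 counts are consistently lower, I will report lower expression in D1 neurons.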